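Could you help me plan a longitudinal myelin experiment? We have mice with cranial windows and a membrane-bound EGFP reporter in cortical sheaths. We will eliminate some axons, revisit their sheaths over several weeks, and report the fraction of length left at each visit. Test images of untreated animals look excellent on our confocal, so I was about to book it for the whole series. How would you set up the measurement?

Book a two-photon microscope for every visit, including baseline, and excite at 920 nm. Sheaths deprived of axons can thin into faint strands between bright patches. Confocal may render those strands as empty space, probably inflating the loss, and untreated animals cannot reveal this. Adjust detection on degenerating sheaths, then measure through the strands, excluding only lost ends and blank stretches beyond about 1.5 µm. Divide by baseline length. Support for this is qualitative, so compare both microscopes on affected and healthy sheaths in one sitting.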